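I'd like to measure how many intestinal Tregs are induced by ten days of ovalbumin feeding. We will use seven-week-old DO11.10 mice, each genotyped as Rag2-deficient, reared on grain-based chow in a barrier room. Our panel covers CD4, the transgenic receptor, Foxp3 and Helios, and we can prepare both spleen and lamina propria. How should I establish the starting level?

Most people would worry about endogenous receptor chains allowing thymic Treg development, but Rag deficiency excludes those.

I would think instead about delivering a stimulus to a place already full of similar material. If some of it acts like your treatment, the control has had a dose too, and the measured effect shrinks. Plant biologists meet this when their routine nutrient solution contains a little nitrate. It can already repress root nodule genes, so repression by added nitrate is understated.

Your counterpart to that solution is the gut contents, where food or microbial antigens probably cross-react with the receptor. A high control could make antigen seem unimportant for conversion, while assuming zero would credit ovalbumin with cells that were there beforehand.

Without any ovalbumin, these mice can have a higher Foxp3+ percentage among intestinal CD4+ cells than wild type, although the thymus has essentially none and the spleen very few. Reports are mixed, so check your colony. Take thymus, spleen and each gut segment from untreated littermates, recording counts as well as percentages. Compare chow with a purified casein diet started before weaning, which may reduce the background without removing it. Don't use Helios to discount these cells as thymic, since they can express it too. Your starting level is the value from the same tissue, on the same base diet, without ovalbumin.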